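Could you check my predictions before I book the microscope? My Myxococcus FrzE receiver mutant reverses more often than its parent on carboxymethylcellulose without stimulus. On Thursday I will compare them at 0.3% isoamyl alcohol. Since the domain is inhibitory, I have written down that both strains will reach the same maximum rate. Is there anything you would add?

Expect your mutant nearly to stop reversing at that dose. Strong stimulation without the brake appears to overload the switch, so the curves cross instead of converging.

Run 0, 0.03, 0.06, 0.075, 0.1, 0.15 and 0.3%, alongside a kinase null. The crossover should lie around half the dose at which wild type plateaus, but locate it yourself, since conditions may shift it.

Overload is an inference, so test it by removing the amplifier FrzZ from your mutant. If high-dose reversals return when you weaken signaling, their loss points to excess signal. A shortage predicts no rescue.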